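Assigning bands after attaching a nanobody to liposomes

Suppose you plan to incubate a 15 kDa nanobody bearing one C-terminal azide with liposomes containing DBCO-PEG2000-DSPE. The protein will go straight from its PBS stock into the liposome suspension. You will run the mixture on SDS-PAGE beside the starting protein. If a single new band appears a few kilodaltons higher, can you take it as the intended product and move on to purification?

Interpretation: Yes. A modest upward shift is what you expect when the nanobody gains a PEG-lipid of about 3 kDa.

When to look further: An unexpectedly heavy product can form when a cysteine-tagged nanobody spends 15 minutes in TCEP at room temperature and is then coupled to 8 mol% maleimide liposomes. Opening of the internal disulfide, followed by attachment of additional lipids, is the suspected explanation. That situation calls for briefer or colder reduction and 4 mol% maleimide lipid with 4 mol% methoxy-PEG-DSPE.

This preparation uses neither a reductant nor a maleimide. The protein has one azide to react with DBCO, and nothing in the coupling mixture reduces its disulfide. Any reductant in the gel loading buffer arrives after coupling is over.

Action: Compare the shifted and unshifted bands for a rough indication of conversion, allowing for PEG's effect on apparent size. Remove free nanobody by size-exclusion chromatography, confirm that the shifted band travels with the liposome fractions, and continue with the standard click protocol.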